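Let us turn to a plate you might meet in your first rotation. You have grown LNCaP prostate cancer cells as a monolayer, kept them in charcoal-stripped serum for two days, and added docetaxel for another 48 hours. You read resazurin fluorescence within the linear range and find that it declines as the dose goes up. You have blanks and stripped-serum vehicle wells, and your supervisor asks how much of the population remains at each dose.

Take the falling signal as fewer viable cells. Subtract the blank, divide by the blank-corrected stripped-serum vehicle, and multiply by 100. You would have reason to hesitate if these wells held abiraterone acetate or enzalutamide, because in hormone-deprived monolayers those anti-androgens can make wells brighter without adding any cells. But your drug is docetaxel, a taxane, and under docetaxel fluorescence and DNA go down together. The dye is therefore a useful proxy here, so plot your percentages against dose and show your supervisor the curve.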